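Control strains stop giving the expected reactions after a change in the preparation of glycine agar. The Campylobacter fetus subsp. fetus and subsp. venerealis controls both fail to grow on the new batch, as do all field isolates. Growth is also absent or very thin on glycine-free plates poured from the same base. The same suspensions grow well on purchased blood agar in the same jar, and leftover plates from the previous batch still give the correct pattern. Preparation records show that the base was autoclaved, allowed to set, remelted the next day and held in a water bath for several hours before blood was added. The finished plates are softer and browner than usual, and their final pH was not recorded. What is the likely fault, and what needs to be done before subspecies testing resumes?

The base was most likely damaged by remelting and prolonged holding. Excess heat degrades nutrients, produces inhibitory browning products and can lower the pH, which promotes agar hydrolysis. That accounts for the color, softness and poor growth. Failure without glycine implicates the base, while growth on purchased and older plates clears the suspensions and atmosphere.

Withdraw the batch and invalidate its results, because failure to grow could make subsp. fetus look like venerealis. Review any reports already issued. Before discarding the plates, measure their pH at room temperature, and check the weighing, water volume, autoclave record and actual bath temperature for contributing errors.

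Prepare fresh base with glycine at a final 10 g/L, following your validated method, and a matching glycine-free portion. Sterilize once according to the manufacturer, usually at 121°C for 15 minutes. Cool to 45 to 50°C, add the usual blood warmed to room temperature, and pour promptly, ideally within an hour. Check the final pH against the specification, typically about 7.3 for Columbia base. If timing prompted the remelting, make smaller batches that can be poured the same day.

Test the new batch with fresh, standardized control suspensions, using the previous batch as a comparator. After microaerobic incubation at 37°C for your usual reading period, both controls must grow well without glycine, and only the subsp. fetus control should grow with it. If freshly made medium still fails, change the powder lot, water and blood one at a time, and refer urgent isolates to a reference laboratory.

Once the batch passes, retest all affected isolates from fresh blood agar cultures. Some venerealis strains tolerate up to 11 g/L (1.1%) glycine, so before reporting subsp. fetus, confirm by PCR or add plates at, say, 11, 12 and 13 g/L and require growth above 11. That cutoff is provisional, so check it with genetically typed controls.

Add a holding limit, a ban on remelting and a recorded final pH to the procedure. Keep a matched glycine-free plate in every test, since a negative is only meaningful when the isolate grows on that plate.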